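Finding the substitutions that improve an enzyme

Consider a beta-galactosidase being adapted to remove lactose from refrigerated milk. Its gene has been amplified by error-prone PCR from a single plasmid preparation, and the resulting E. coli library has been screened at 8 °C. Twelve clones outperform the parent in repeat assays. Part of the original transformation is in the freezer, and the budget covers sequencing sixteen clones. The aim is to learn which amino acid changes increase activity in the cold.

Ranking mutations by their recurrence among winners rewards whatever was already abundant. A template variant below the Sanger detection limit of roughly 15–20%, or an early PCR error, can spread through a library before screening begins. Its carriers differ at other sites and therefore seem independent. The essential safeguard is to sample the starting library.

1. Keep the frozen portion of the transformation, and plate a little with only the antibiotic that maintains the plasmid.

2. Sequence four colonies chosen blindly from this plate, together with the twelve winners. Another read of the bulk template cannot replace them, because frequencies can shift during amplification and cloning.

3. Record every difference from the parent, and merge identical winners into one entry. Note any silent change that consistently accompanies a substitution, as this suggests shared descent.

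4. Mark mutations present in both sets as probable background. Estimate each one's starting frequency, f, as the fraction of unselected clones carrying it. The chance that all k winners carry a neutral mutation is f^k, or about 54% when f is 0.95 and k is twelve. Finding the residue in a homolog does not prove a benefit. Should the unselected reads be unavailable, suspect background for any universal change and report its effect as unknown.

5. Judge whether four controls suffice. The chance of seeing a variant among n clones is 1 − (1 − f)^n. With four, this is 94% at a frequency of one half but only 59% at one fifth. Sequence more before asserting enrichment.

6. Rank the remaining mutations, giving preference to different substitutions that lie close together or alter the chemistry in a similar way.

7. Place each candidate, and any shared substitution, singly into a clonally purified, sequence-verified parent. Assay them beside that parent at 8 °C, using fresh cells. Background changes can still influence function, so combine unsuccessful candidates with the shared substitution before discarding them.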